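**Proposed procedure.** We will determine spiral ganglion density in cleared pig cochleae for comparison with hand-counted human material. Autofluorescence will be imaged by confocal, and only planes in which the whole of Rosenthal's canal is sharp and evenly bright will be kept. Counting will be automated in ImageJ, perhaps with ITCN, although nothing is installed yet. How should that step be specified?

**Reviewer's comments.** Poor clearing of so large a bone would be most readers' concern, but your rule for keeping planes deals with it.

The open step sets a machine's judgement beside a human's. What a machine accepts depends on a sensitivity setting, which naming the program may not pin down. Any excess it admits is then read as a difference between the specimens.

Writing just "ITCN" would allow either of two versions. The official ImageJ website's reportedly cannot be adjusted from threshold 0.0, and gives about 60% more neurons than manual counting in guinea pig, probably by scoring faint fluctuations as cells. A similar excess is plausible here, and would falsely raise pig density relative to human. I suggest this wording.

1. Obtain ITCN from UC Santa Barbara and set the threshold initially to 0.1.
2. Fit width and minimum distance to pig somata at your pixel size.
3. Have a blinded observer count a subset of the same areas in all turns.
4. Correct by the manual-to-automated ratio. Do not borrow 0.63, which roughly converts whole-cochlea guinea pig counts made at 0.0.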